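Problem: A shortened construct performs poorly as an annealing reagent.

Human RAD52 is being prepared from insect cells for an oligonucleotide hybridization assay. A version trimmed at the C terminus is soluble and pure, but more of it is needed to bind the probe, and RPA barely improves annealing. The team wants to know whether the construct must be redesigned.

Possible cause: Trimming may have increased the proportion of closed rings relative to open ones. Closed rings can need around ten times as much protein to bind ssDNA and are not stimulated by RPA. Repeating SDS-PAGE, intact mass or CD will not reveal them, and a sizing column is unreliable for removing them.

Check: Load the trimmed and full-length proteins separately onto Resource S in 25 mM HEPES pH 7.0 with reductant. Elute across 0.2–0.6 M NaCl and examine each peak by electron microscopy class averaging. Open rings should come off first. Do not assume that they exist in your batch, since outcomes are inconsistent between laboratories and closed rings may be all you obtain.

Remedy: Where both occur, keep the salt constant for five column volumes as the first peak appears, then finish the gradient. Gel-filter each pool and retest both constructs as open rings at matched concentrations. If activity returns, keep the construct and monitor stored pools by rechromatography. Otherwise, test DNA and RPA binding directly before blaming the missing residues.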